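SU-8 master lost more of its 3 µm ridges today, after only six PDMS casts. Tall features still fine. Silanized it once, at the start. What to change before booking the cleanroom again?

Change how you prepare the wafer and cure the thin layer, since poor adhesion is the likeliest cause. One good silanization should normally outlast six casts.

Inspect the damage first. Bare silicon suggests poor adhesion or underexposure, broken stubs suggest weak resist or rough peeling, and PDMS residue points to failed release.

1. Improve adhesion by cleaning a fresh wafer with oxygen plasma, dehydrating it at 200 °C for 15 minutes and spinning as soon as it cools. Best of all, build the ridges on a 2 to 5 µm blanket layer of SU-8, flood exposed and baked.
2. Ensure full crosslinking by testing 1, 1.25 and 1.5 times the datasheet dose with firm mask contact. Ramp the post-exposure bake and keep development short. Hard bake the finished master at 150 °C for 15 to 30 minutes and cool it slowly.
3. Reduce peeling force with an hour of fluorosilane vapour, repeated whenever release gets harder. Cure PDMS at about 65 °C, let it cool and peel slowly along the ridges.

Make two masters, and copy a good first cast in epoxy or polyurethane as a working mould. If you still have an intact, unbonded early cast, doing that now could save the cleanroom visit.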